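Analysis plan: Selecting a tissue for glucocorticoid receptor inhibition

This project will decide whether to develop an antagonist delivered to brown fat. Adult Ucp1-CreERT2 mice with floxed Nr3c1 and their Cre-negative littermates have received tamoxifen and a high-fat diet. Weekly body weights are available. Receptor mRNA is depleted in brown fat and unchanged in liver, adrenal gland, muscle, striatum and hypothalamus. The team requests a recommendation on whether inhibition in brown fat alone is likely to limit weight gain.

We will compare weight trajectories by genotype, but will locate the deletion before assigning any difference to brown fat. This driver can recombine in a small fraction of choroid plexus cells, and the plexus expresses the receptor. Expanding the panel to other metabolic organs would leave that site untested. Because the supporting evidence is limited to qualitative reporter labeling, we will check directly.

First, we will survey a Rosa26-tdTomato cross under matching age, diet, dosing and temperature, alongside uninduced carriers and Cre-negative animals. Broad organ imaging will be followed by sectioning, including ventricles with undisturbed plexus.

The fluorescence map will then determine which sites are individually dissected from floxed mice for recombined Nr3c1 PCR. Labeling alone will not count as receptor loss.

If a weight benefit is present and no additional deletion could plausibly explain it, we will recommend proceeding. If another site could explain it, the recommendation will await local deletion or an independent driver. Any interim report will restrict specificity to the sampled tissues and identify the choroid plexus as a known reporter-positive site awaiting examination.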